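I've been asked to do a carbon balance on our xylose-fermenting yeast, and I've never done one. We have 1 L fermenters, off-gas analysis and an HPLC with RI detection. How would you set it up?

I'd run triplicate batches in defined medium, since yeast extract adds carbon you can't easily track. Convert everything to moles of carbon, then divide the carbon in products, new biomass and CO2 by the carbon consumed. Aim for 95 to 105%.

Measure xylose, xylitol, glycerol, acetate, succinate and ethanol in promptly filtered samples. An Aminex HPX-87H with 5 mM sulfuric acid at 0.6 mL/min and 60 °C is usual. Grams per mole of carbon are 30.0 for xylose and acetic acid, 30.4 for xylitol, 30.7 for glycerol, 29.5 for succinic acid and 23.0 for ethanol. For biomass, weigh washed, dried cells and use about 26, including ash.

Calibrate the gas analyser and sparge at a controlled 0.2 to 0.5 vvm, with nitrogen if anaerobic. Integrate CO2 out minus CO2 in, correcting outlet flow with an inert gas balance.

Sample immediately after inoculation and six to eight more times. Log withdrawals and base additions so that you can work in total amounts, including what you removed.

Expect ethanol evaporation to be the main gap, even with the condenser at 2 to 4 °C. Measure its loss rate from cell-free medium under identical conditions, or use a chilled water trap for long runs. A degree of reduction balance helps locate any shortfall: if electrons balance but carbon doesn't, suspect the CO2 measurement.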